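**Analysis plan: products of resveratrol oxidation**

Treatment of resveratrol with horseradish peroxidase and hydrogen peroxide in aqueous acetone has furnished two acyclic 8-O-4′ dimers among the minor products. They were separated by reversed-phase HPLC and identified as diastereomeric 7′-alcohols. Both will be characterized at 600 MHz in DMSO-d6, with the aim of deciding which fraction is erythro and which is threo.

The assignment will rest on C-7′ and C-8′, located by HSQC and HMBC under identical conditions. The fraction with both shifts about 0.5–1 ppm higher will provisionally be named threo. We will not rely on H-7′/H-8′ couplings in DMSO-d6, where both isomers give roughly 6 Hz, or on ROE. Both tests fail even in 7′-ethers. As a supporting check, itself only lightly tested, we will measure the H-8′ doublets in acetone-d6, where threo should approach 7 Hz and erythro fall about 1 Hz lower. Any disagreement will leave the assignment tentative.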